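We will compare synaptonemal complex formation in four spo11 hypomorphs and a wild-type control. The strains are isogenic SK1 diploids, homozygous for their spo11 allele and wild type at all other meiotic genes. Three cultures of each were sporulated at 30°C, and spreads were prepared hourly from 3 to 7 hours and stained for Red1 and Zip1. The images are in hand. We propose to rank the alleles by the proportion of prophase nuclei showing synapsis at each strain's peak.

Synapsis counts can misrank weak spo11 alleles when cells have been held in prophase for a long time, as with an NDT80 deletion, because extra time rescues some alleles far more than others. These strains have intact NDT80 and were sampled as they passed through meiosis without a block. That concern does not apply, and we will rank them from the existing images as proposed.

1. We will code the image files so that the scorer does not know the genotype.
2. For each culture and hour, we will record the proportion of nuclei that are Red1-positive. Red1 builds up during prophase and is gone by the first division.
3. We will select at least 100 Red1-positive nuclei per sample before viewing Zip1, imaging more of the spreads where necessary.
4. We will classify zero or one Zip1 line as no synapsis, since a polycomplex can resemble a line. Two or more lines will count as partial synapsis, and lines throughout the nucleus as full synapsis.
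5. The primary measure will be (partial + full) / Red1-positive nuclei. The secondary measure will be full / (partial + full), left undefined when no nuclei show synapsis.
6. We will identify the hour at which Red1-positive nuclei and synapsis peak for each strain, allowing it to differ among strains.
7. We will report both measures at that hour for all three cultures, with their mean and range, and order the alleles by the primary measure. The culture will be the unit of replication, and alleles whose differences are small relative to variation among cultures will be reported as unresolved.
8. We will repeat the ranking at the neighboring hours and state whether it holds.

Where physical or spo13 dyad crossover measurements at 30°C are available, we will check for rough agreement. The ranking will be read directly as relative ability to synapse during normal meiosis at this temperature.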